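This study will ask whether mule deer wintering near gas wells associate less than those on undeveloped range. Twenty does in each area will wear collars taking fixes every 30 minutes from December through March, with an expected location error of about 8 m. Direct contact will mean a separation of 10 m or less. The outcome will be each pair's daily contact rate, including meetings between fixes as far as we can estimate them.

The contact threshold is barely larger than the location error, so a few metres in either position can decide whether a contact counts. In mule deer tracked this way, interpolation raises direct rates for more pairs than it lowers, but some pairs decline and some lose every contact. Using interpolated rates alone could therefore mix an effect of processing into the comparison between areas.

**Rates.** We will calculate and retain contacts from the raw fixes. We will then fit a continuous-time correlated random walk to each doe and predict locations at one-minute steps. A half-hour will score 1 if any predicted minute places the pair within 10 m, and 0 otherwise. Daily rates will be contact half-hours divided by half-hours in which both does were monitored.

**Primary check.** Before testing for an effect of development, we will set each pair's two rates side by side. Pairs gained, lost, increased and decreased will be tallied separately for each area.

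**Follow-up of declines.** Several affected pairs with frequent contact will be rescored with fixes, timestamps, threshold, time tolerance and daily denominator held equal. Every raw contact in those pairs will be checked for a predicted contact in the same half-hour. Survival of nearly all will identify scoring or aggregation as the source, and the consistently scored interpolated rates will then be used. Disappearance of many, with fitted positions drawn apart, will show that the fit removes them.

**Reporting.** Some raw contacts may themselves be products of GPS error, so neither rate will be designated the truth. Where losses remain under matched scoring, we will publish both rates and estimate the difference between areas from each. We will describe deer near wells as less social only if both estimates support it.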